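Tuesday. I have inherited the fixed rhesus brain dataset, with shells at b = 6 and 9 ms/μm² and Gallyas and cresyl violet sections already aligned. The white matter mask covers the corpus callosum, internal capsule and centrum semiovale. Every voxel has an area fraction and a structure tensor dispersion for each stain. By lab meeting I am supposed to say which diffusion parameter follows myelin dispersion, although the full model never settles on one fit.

I should put all four centred metrics into one regression, with an intercept for baseline. If my centrum semiovale is both more dispersed and paler than my callosum, dispersion alone will carry a density effect. Both lower anisotropy, and just a slight inherited shift in spherical mean could hand the verdict to extra-axonal replacement. I'll check that correlation today.

My responses will be each shell's l=0 and l=2 invariants. Slope times the metric's 0.1th to 99.9th percentile span gives me Δy, and resampling voxels gives its covariance C.

Then I need about 20,000 prior draws, nudging each parameter or opposing pair of fractions, to learn the derivative's mean μ and covariance Σ at my baseline. I'll integrate the likelihood N(Δy; aμ, a²Σ + C) over change size a, both ways, and normalise across candidates.

This approach is lightly tested, so I'll also run dispersion alone and compare predicted with measured patterns. A real dispersion effect should leave both means flat. If nothing matches, I'll say unexplained. Cresyl violet dispersion stays a covariate, since it needn't track what Gallyas dispersion does.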